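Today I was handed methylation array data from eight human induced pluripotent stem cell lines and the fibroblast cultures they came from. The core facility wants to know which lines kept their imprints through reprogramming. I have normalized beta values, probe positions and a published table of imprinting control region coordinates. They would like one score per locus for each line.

The table's edges are approximate, so filtering probes by them could discard nearly all of a locus's informative sites. I'll first plot every probe, including those between listed intervals and 1–2 kb to either side. I'm looking for adjoining runs near beta 0.5 in fibroblasts that collapse in affected lines. Where that repeats across samples, I'll merge intervals or extend the edge, stopping when the pattern or probes end. Then I'll average the same probes in every line and report both versions. No locus gets labeled "no probes" before this check.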